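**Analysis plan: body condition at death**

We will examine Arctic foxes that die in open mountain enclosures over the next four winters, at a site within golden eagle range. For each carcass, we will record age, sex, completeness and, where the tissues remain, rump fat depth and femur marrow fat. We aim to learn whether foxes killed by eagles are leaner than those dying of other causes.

The conventional approach groups carcasses by the presence of skull punctures, which can place eagle kills in the comparison group and distort any difference in fat. Some captive Arctic foxes killed by golden eagles have punctures on the back of the neck and shoulders while the skull has none.

Before measuring fat, we will therefore skin those areas and record punctures and adjacent trauma. We will also note jaw closure, open the mouth, and retain feathers for identification. These are present in some kills, even heavily consumed ones, but their frequency after scavenging alone is unknown. They will trigger a review of the case without determining its group.

An assessor who has not seen the fat values will use wounds, tracks and camera images to assign eagle kill, other established cause, or uncertain. Because stripped carcasses can lack talon marks, absent wounds will not qualify as another cause.

We will compare fat between the first two groups, adjusting for age and sex, and report a difference only if it persists with the uncertain cases added to each group in turn.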